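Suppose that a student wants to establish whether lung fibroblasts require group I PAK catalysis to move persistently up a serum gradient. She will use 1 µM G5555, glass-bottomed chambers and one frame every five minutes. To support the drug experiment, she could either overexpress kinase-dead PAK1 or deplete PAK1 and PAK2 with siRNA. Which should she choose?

Begin by asking what each treatment leaves behind. Drug and mutant both leave an intact but idle enzyme, whereas depletion removes it. An idle enzyme may remain attached to partners it would ordinarily release, creating a gain of function. A control that preserves this state cannot expose it.

Here the idle enzyme is PAK, which is thought to form a scaffold that promotes excessive PI3K signalling. Actin waves may then override the serum cue, and matching results from drug and mutant would overstate the importance of catalysis. Because laboratories disagree, the student must establish whether this occurs in her cells.

She should choose depletion, with and without G5555, and measure phospho-AKT relative to total AKT, spreading, and cortactin rings in at least 100 cells per replicate. An effect of inactive PAK should appear with drug, be absent with depletion alone, and weaken when the two are combined.

She should also repeat the drug experiment with and without 10 µM LY294002, including no-gradient controls, because PI3K co-inhibition can restore gradient-induced persistence. A catalytic requirement is supported only if the response survives LY294002 alone, yet still falls on adding G5555 when excess signalling is demonstrably suppressed.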